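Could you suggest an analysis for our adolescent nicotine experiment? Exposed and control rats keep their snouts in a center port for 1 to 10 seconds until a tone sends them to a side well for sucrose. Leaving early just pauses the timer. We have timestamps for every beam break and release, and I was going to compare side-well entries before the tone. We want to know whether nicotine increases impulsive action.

Give equal standing to the responses your rats start and then cancel. From the center-port timestamps, classify each pre-tone withdrawal as a premature initiation (a quick return with no well visit) or a false alarm (a well entry before the tone). Remove flicker and long absences using cutoffs chosen blind to group. Divide each count by the rat's trials, and compare groups at short and long holds, fixing that split beforehand. Initiations are usually several times more frequent and can reveal differences that well entries miss, especially at long holds. Report both.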